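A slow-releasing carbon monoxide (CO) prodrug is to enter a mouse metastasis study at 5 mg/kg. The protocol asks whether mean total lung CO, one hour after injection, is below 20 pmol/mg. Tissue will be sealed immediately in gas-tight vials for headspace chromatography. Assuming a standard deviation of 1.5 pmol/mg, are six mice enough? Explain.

Model answer: Gas loss might be feared, but immediate sealing addresses it. The measurement does merge a changing component with a steady one, which makes any change look slight. Likewise, averaging a whole block of reaction times probably understates the brief slowing caused by a new sequence.

Such blending misleads when the conclusion concerns one component. Native lung CO, about 8–9 pmol/mg, probably conceals the contribution of effective prodrug doses, which is why doses are chosen on tolerability and response against CO-depleted product.

Here, however, the limit applies to the total. The addition may well be hidden, but native CO counts toward the limit too, so the answer is unaffected. Six mice give a 95% interval of about ±1.6 pmol/mg, ample for a mean expected far below 20. Measure all six as planned, and report compliance if the interval's upper end is under the limit.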